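A hasty observer of inner-ear hair cells might decide that blocking their sensory channels barely lowers calcium. The indicator dye does dim in the cytosol, but the top of each cell stays bright, probably because organelles trap dye there. Including that region shrinks the apparent fall.

Likewise, plants given extra copies of their vitamin B1 genes can show normal transcript totals while accumulating the vitamin. The native copies are probably turned down, and an assay that counts both makes the added ones look silent. In both cases, one reading merges a responding part with something that obscures it.

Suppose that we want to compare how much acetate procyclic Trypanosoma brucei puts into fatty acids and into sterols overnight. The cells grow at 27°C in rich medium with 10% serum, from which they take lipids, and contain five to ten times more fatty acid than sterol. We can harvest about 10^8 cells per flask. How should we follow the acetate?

Here a small, fresh addition must be seen within a large existing stock, and whatever stays unchanged will pull the average toward baseline. Old and scavenged fatty acids correspond to the trapped dye. Unlike the plant's native genes, they need not fall to conceal anything. A measurement of percentage labelling will therefore tend to suggest that acetate feeds only sterols.

Overnight 13C feeding gives just that impression: endogenous sterols are enriched, while total fatty acids stay at the natural background of about 1.5%. Yet the two classes receive similar amounts of acetate, so the larger pool probably hides its own synthesis.

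We cannot crop out imported molecules as we would a bright region, so we choose 14C, whose background is negligible. Incubate 10^8 cells for 16 hours in 5 ml containing 4 mM acetate and 10 µCi of [1-14C]acetate. Extract and transesterify the lipids, separate the classes by thin-layer chromatography, and divide each band's dpm by the medium's dpm per nmol of acetate.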